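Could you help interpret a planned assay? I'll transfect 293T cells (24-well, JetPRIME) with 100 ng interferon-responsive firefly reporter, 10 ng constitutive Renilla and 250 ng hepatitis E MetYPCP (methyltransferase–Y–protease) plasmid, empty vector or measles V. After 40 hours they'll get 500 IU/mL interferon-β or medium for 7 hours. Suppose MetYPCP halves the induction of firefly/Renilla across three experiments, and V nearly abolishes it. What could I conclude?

If I imagine this result misleading me despite a good empty-vector response and strong inhibition by V, I look first at the ratio. V shows that the assay can detect antagonism, but says nothing about what MetYPCP does to the denominator or baseline. A constant effect on Renilla would cancel in fold induction, because stimulated and unstimulated wells carry the same plasmid. To fake the result, MetYPCP would have to double Renilla specifically during interferon treatment, which is unlikely. Doubling basal firefly could also halve the fold induction without lowering the stimulated output. That is more conceivable, but I have no particular reason to expect it, and the raw readings will show it directly.

Next I wonder about expression burden or toxicity, since an empty vector makes no comparable protein. Stable luciferase accumulated over 40 hours could partly conceal a late decline in protein synthesis. However, that decline would have to be severe enough to halve new reporter production while leaving Renilla and cell appearance nearly normal. With 250 ng of plasmid per well, an ordinary load for 293T cells, I think that is unlikely. Comparable raw Renilla values would be reassuring, and an unrelated protein expressed from the same vector would strengthen the comparison.

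I would conclude that overexpressed MetYPCP partially inhibits interferon-β-driven reporter activation in 293T cells, assuming the raw values show the expected fall in stimulated firefly. Because interferon is supplied externally, this points to the response pathway, somewhere between the receptor and promoter output, and does not address interferon production. The smaller effect than V need not mean lower intrinsic potency, since expression levels may differ. The assay does not identify the responsible domain or establish the effect during infection. STAT1 phosphorylation, nuclear translocation and endogenous interferon-stimulated transcripts would be my next measurements.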